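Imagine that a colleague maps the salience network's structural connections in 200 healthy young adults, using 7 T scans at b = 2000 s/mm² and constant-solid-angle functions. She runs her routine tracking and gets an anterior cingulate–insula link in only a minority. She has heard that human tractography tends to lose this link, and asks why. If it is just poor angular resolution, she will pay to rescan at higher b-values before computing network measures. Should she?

Only the immediate reason is known: anterior–posterior orientations dominate deep frontal white matter and hold streamlines back from lateral travel. That dominance could reflect large human bundles or limited angular resolution, and the longer human path may also contribute. She therefore cannot count on new scans solving it.

She should work with her existing data first, but she shouldn't compute network measures from the present map, which largely omits a tracer-supported link. Have her align voxels and orientations across participants and calculate SD(v,d), the standard deviation of amplitude F for each voxel and direction. In each person's deep frontal crossing region, she substitutes F(v,d) / SD(v,d), flooring tiny SDs and restoring voxel totals, and then repeats the same tracking. Most of the missing links should appear.

To judge selectivity, she should also simply flatten that region and compare counts in the insula, ventrolateral prefrontal cortex and a lateral target with weak tracer support. Only if flattening does as well should she turn to a sharper model or higher b-values. For now, she should postpone rescanning, reweight, and report the network both ways, grounding the link in macaque anatomy.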